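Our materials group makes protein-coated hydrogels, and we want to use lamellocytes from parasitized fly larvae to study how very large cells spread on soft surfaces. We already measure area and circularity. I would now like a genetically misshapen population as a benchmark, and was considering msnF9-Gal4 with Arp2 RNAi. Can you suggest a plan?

Make your benchmark by crossing Tep4-Gal4 to frl, Rac2 or Cdc42 RNAi, which gives stellate lamellocytes. Removing Arp2/3 or WAVE would leave their outlines ordinary.

Tep4-Gal4 is nominally a progenitor driver, but it also expresses in lamellocytes, above the level of atilla-Gal4. It starts before msnF9-Gal4, which should give old protein longer to disappear.

Your gels may alter the phenotype, so first confirm it against luciferase RNAi on concanavalin A-coated glass. With target staining, expect depleted lamellocytes next to plasmatocytes that retain the protein.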